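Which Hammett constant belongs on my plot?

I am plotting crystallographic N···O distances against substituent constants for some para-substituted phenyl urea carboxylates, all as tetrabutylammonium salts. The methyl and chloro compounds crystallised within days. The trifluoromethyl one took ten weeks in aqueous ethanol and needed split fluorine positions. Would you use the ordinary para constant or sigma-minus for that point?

Neither applies until you confirm the substituent. Over weeks in wet ethanol, such a CF₃ can become COOH, which split fluorines may conceal. How often this happens is unknown. Omit the fluorines, refine, and examine the difference map. Two peaks about 123° apart on a planar carbon suggest carboxyl, whereas three peaks or a ring support CF₃. Also check the mother liquor and washed crystals by high-resolution negative electrospray for a loss of 23.998 Da. If the crystals have converted, that point belongs to another compound, so try regrowing fresh material quickly in dry solvent.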